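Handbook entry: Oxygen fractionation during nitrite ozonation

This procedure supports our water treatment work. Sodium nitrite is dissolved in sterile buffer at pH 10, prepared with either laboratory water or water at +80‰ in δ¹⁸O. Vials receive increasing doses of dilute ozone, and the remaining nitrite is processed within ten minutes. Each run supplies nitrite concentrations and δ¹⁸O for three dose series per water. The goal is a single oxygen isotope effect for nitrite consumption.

1. Consider whether nitrite could have traded oxygen with water. Active cells or acidic conditions can make this fast, and fitted effects may then shift with the water's label. That would call for separate fits across graded waters. These vials are cell-free and alkaline, so exchange within ten minutes is negligible and the standard pooled analysis applies.

2. Calculate f, the fraction of nitrite remaining, against the undosed vial. Correct for added liquid, since dilution would otherwise count as consumption.

3. Calculate y = 1000 ln[(1000 + δ)/(1000 + δ₀)], where δ and δ₀ are the remaining and initial nitrite δ¹⁸O in per mil. This makes a closed system with one irreversible sink linear in ln f.

4. Fit y = −ε ln f to both waters together. They measure the same effect, so pooling improves precision. Leave the sign unrestricted, because fractionation can be normal (positive) or inverse (negative).

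5. Examine the residuals as usual, since poor mixing or blanks at low concentration can distort the line.

6. Record ε with its confidence interval, temperature and pH, so that later runs can be compared.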